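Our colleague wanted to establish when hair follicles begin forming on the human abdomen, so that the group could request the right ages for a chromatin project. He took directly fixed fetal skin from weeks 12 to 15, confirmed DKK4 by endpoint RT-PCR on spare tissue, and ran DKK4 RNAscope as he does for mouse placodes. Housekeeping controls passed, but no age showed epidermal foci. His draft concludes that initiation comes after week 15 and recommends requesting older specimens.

Most people would do as he suggests and try older skin. That would use scarce tissue and could move the whole project past the stage it is meant to capture. Trunk placodes appear around weeks 13–14, but DKK4 is not expected to reveal them. Unlike its mouse counterpart, it stays at background in uncultured human fetal placodes, even while other WNT targets are expressed. A trace of RNA is enough to explain his PCR result.

Before the request goes out, he should choose markers from human expression data. After examining raw counts and detection fractions, he can calculate average log2 fold change × (positive fraction in placode / positive fraction in interfollicular epidermis) and shortlist scores above 1.5.

The decisive correction is to restain neighbouring sections from the existing, uncultured blocks for EDAR, FGF20 or SHH. Focal signal demonstrates both a placode and intact RNA. The earliest age with such foci should guide the request.

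Next, he needs to show that the DKK4 probe works, which housekeeping controls cannot do. He should incubate fresh human fetal skin on filters for roughly 20 hours at 37°C in DMEM supplemented with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, with a vehicle-treated companion. Neither piece can be used to date initiation, because culture alone raises DKK4.

He should then assemble one figure using species-matched probes. The expected pattern is abundant signal in embryonic mouse skin, none detectable in native human skin, a little after vehicle and much more after stimulation. Staining in stimulated explants, with none in EDAR-positive native placodes, justifies reporting DKK4 as below detection. Blank stimulated explants mean that the probe and induction need troubleshooting before any DKK4 conclusion.

These controls are worthwhile because the human evidence is still sparse. Even a validated negative would not rule out brief or very low expression, or a function for the gene.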